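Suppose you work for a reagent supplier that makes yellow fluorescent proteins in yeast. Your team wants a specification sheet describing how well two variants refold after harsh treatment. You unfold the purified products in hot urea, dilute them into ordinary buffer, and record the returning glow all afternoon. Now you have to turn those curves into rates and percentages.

Most of you would fit a few exponentials and call them all folding. But think about what the detector sees. A molecule recovering its old fluorescence looks just like one becoming fluorescent for the first time. Purified preparations seem to carry immature molecules that get another chance when refolded. With GFP, they typically provide 10–20% of the rise, at roughly 0.02 per minute. Count them, and your sheet exaggerates the yield while making folding look slower than it is.

So give that slow rise its own exponential, alongside two for folding, and let its rate vary. Then denature more of each variant with 5 mM dithionite, dilute into aerated buffer without it, and fit a single exponential to the reoxidation. Follow both experiments for about five maturation half-times.

Does reoxidation match your slowest rate? If so, report that phase as maturation and calculate folding percentages from the other two amplitudes. If not, consider aggregation or trapped intermediates. The explanation rests on matching rates, so test it by withholding oxygen. And if your yellow proteins need no third term, leave it out.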